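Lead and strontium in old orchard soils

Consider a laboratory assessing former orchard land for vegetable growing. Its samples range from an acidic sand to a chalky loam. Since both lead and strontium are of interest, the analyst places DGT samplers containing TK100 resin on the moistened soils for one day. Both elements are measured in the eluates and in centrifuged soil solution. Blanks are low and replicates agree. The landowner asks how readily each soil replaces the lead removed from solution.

This question should be answered with Chelex samplers. Resupply is judged from R, the ratio of DGT concentration to soil solution concentration, on the assumption that the device only withdraws metal. TK100 also gives off protons as it binds cations. The added acid can release sorbed Pb, which the device then collects. Neither blanks nor replicates reveal this bias.

Expect TK100 to read roughly three to ten times higher than Chelex, with the greatest excess in weakly buffered material such as the sand. Even a chalky soil may be affected.

1. Deploy Chelex for Pb. If Sr is also required, deploy TK100 on separate portions at the same moisture and temperature and for the same time.
2. Elute each binding layer and find its metal mass, M = ce(Vlayer + Veluate)/fe. The eluate concentration is ce, the two volumes are those of the layer and eluate, and fe is the recovery for that resin and eluate fraction.
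3. Convert mass to concentration with cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D the diffusion coefficient, A the window area and t the deployment time.
4. Calculate R = cDGT/csolution for each resin. Where TK100 is clearly higher, interpret the Chelex value. A result near 0.2 indicates limited resupply.
5. Investigate any R above 1. Once measurement error is excluded, it signals mobilization, although lower ratios can be inflated too.
6. Report unpaired TK100 values as upper bounds. The excess varies too much among soils for a fixed correction.

Acidification is the likely explanation, but it has not been confirmed at the soil interface. To check it, compare pH at the sampler face with bulk pH and measure the soil's acid buffering.

TK100 remains the choice for Sr, which competing cations appear to displace from Chelex. It also serves for isotope ratios, though Pb ratios should be checked against Chelex where sources are mixed.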